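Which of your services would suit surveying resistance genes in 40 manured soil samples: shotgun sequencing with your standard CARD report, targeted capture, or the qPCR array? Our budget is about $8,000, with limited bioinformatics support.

I'm an AI assistant rather than a service provider, so you'll need to confirm prices and deliverables with the facility, but of those three I'd choose the qPCR array. It detects genes too scarce for routine shotgun sequencing, and you can analyse the results in a spreadsheet. Forty samples should be feasible within $8,000, depending on panel size and replication.

Ask for a quote covering roughly 100 targets in technical triplicate. Include tetracycline, sulfonamide, macrolide, aminoglycoside and beta-lactam resistance genes, plus intI1 as a marker of class 1 integrons and 16S rRNA for normalisation. Request raw Ct values, detection limits and abundances relative to 16S. The main limitation is that you only find what the primers target.

Targeted capture is better if you need a much broader inventory or want to distinguish gene variants. It is sensitive, but less directly quantitative, and could stretch your budget once analysis is included. Shotgun sequencing makes sense if community composition matters as much as resistance. However, resistance genes make up a tiny fraction of soil DNA, so even tens of millions of reads per sample can miss important ones, and a standard CARD report can include many efflux and regulatory hits that need expert filtering.

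Whichever you choose, include unmanured reference soils, the manure itself and an extraction blank, with at least three independent plots per treatment. Pool five to ten cores per plot at a consistent depth and time since spreading. Use a soil extraction kit and check a few extracts neat and at 1:10 by 16S qPCR before shipping, because humic acids inhibit amplification. Keep spare DNA frozen and about 15% of the budget for repeats or sequencing the most interesting samples.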